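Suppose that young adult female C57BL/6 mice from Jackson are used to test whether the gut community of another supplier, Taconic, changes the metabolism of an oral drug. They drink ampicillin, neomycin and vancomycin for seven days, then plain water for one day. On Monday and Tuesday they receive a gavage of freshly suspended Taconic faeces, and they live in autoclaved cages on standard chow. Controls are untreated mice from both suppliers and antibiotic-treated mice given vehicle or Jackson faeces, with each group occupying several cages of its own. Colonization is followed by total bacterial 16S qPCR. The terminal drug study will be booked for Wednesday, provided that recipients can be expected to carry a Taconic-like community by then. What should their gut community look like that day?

Wednesday falls only 48 hours after the first gavage and 24 after the second. Is that long enough for bacterial numbers to recover? Reversing a ten-thousandfold depletion takes about thirteen doublings, or 26 to 39 hours at two to three hours each, and the inoculum shortens that. Total load could plausibly be normal.

Will leftover antibiotics interfere? Oral vancomycin and neomycin are barely absorbed, and antibiotic treatment enlarges the caecum and slows transit. If the contents halve every four to six hours, one day leaves roughly 2 to 6 percent. Starting from hundreds of micrograms per millilitre, that could still inhibit sensitive anaerobes on Monday. Some may therefore only begin establishing on Tuesday.

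Would the proportions resemble the donor's by then? In one day, an organism doubling hourly can multiply millions of times, while one doubling every six hours multiplies sixteenfold. The depleted gut offers spare sugars and extra oxygen, favouring fast growers such as enterococci, lactobacilli and enterobacteria. Many strict anaerobes need oxygen removed and cross-feeding restored before catching up. That succession usually takes a week or more. Repeated gavage supplies the organisms, but cannot skip those stages. Contamination between groups worries me much less, since separate autoclaved cages admit very few bacteria compared with a faecal dose.

Could the monitoring tell the difference? Total 16S qPCR counts gene copies regardless of their owner, so a bloom of a few taxa could look like complete engraftment. The Jackson faeces group controls for the procedure, but comparing two unsettled communities would not show how the established ones metabolize the drug.

On Wednesday I expect a transitional community, with near-normal numbers and some Taconic organisms, but low diversity and proportions unlike the donor's. I am fairly confident of that risk, though unsure which taxa will dominate. I would book the terminal study about two to three weeks after gavage, and confirm resemblance to the donor by faecal 16S sequencing beforehand.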